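When does a carefully measured total give the wrong amount? Consider a silicone sheet placed in tissue to absorb pollutants. It also takes up a little fat, which carries pollutants of its own. Extracting the sheet recovers both lots, and the concentration ascribed to the silicone is too high.

Consider also an athlete whose rehydration is scored as intake less urine. Poorly absorbed carbohydrate from a rich milk drink holds water in the bowel. That water leaves in stool but stays in the score, flattering the drink. In both examples, an overlooked route adds to the quantity of interest.

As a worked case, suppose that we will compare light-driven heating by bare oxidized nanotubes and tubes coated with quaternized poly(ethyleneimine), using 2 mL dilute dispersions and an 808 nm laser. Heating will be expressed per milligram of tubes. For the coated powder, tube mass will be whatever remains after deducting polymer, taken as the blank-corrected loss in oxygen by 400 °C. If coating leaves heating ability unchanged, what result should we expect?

The overlooked route here is combustion of the support. Tube carbon joins the polymer figure, just as fat-borne pollutant joins the silicone's and stool water joins the athlete's. Too little mass is then left under "tubes". If the true split is 20% polymer and 80% tubes, but the furnace indicates 60% and 40%, coated tubes will seem twice as effective.

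Weighing the sheet or the stool repairs the earlier examples, but a balance cannot separate two solids burning together. That is probably what these coated tubes do, at temperatures harmless to bare ones, and it can inflate polymer content two- to threefold. Determine composition by nitrogen elemental analysis of the washed, dried powder, the original tubes and the identical polymer derivative. Calculate the tube fraction as 1 − (N_coated − N_tubes)/(N_polymer − N_tubes), and normalise the heating to that.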